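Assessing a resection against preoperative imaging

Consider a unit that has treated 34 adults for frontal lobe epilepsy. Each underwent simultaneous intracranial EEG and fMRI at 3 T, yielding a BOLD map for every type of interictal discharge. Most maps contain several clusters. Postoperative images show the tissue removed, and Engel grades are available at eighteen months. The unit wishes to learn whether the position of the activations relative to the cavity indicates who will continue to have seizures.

It is tempting to predict failure whenever the strongest peak survives. However, contacts attenuate signal for nearly 2 cm around them, so the important activation may be fragmented or appear as a lesser cluster. Patients who have that cluster removed can do well. The analysis must distinguish them from patients whose clusters were all spared.

Begin by thresholding positive responses at z > 3.1 and cluster P < 0.01. With z1 and z2 denoting the peaks of the two strongest clusters, medium confidence requires 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. Keep maps reaching at least medium confidence, and expect to lose about half. Choosing clusters by eye is no substitute.

Next, coregister the cavity and assign categories.

| Category | Definition | Reading |
|---|---|---|
| Fully concordant | The strongest peak is inside the cavity. | Success is not assured. |
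| Partially concordant | It is outside but within 2 cm, and its cluster overlaps the cavity. | Outcome is indeterminate. |
| Partially discordant | Its whole cluster is spared, but another significant cluster is resected. | Outcome is indeterminate, however distant the peak. |
| Fully discordant | No significant cluster is resected. | Poor outcome is suggested. |

Compare only the two full categories, using Fisher's exact test on Engel I–II versus III–IV after at least a year. Tabulate the partial categories separately, although they may hold two-fifths of retained maps. Pool them only as a sensitivity analysis, since doing so can make predictions of failure much less reliable.

Finally, vary the threshold to see whether categories hold, and check whether resected secondary clusters adjoin electrodes. Review every confident map per patient, because a second focus may explain a concordant failure.

The evidence is sparse, differs between laboratories, and does not establish partial discordance as favourable. Verify these readings against local outcomes.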